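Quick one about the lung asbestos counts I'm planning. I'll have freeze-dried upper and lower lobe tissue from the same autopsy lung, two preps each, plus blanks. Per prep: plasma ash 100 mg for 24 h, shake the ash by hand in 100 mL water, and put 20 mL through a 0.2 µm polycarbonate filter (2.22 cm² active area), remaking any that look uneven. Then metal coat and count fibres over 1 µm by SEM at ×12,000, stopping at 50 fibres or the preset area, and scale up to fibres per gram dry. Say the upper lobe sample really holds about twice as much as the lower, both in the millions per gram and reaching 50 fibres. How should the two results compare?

Each filter receives the equivalent of 20 mg of dry lung. Taking 2 and 4 million fibres per gram as examples, that is 40,000 and 80,000 fibres, or about 180 and 360 per mm². You would reach 50 after roughly 0.28 and 0.14 mm², so the difference appears in the area searched. With fields of roughly 100 µm², you will see one fibre every 30–60 fields, making fibre overlap negligible.

Residue could hide fibres, but the aliquot should contain only around a milligram of ash, much of it soluble salts. Halving the upper lobe count would require heavy, selective obscuration, which would be obvious under the microscope.

Hand mixing, aliquoting and viewing about a thousandth of the filter could also add scatter. Random sampling of tens of thousands of fibres into the aliquot contributes under 1%, and micron-sized fibres settle far too slowly to matter during a prompt transfer. Clumping and patchy deposition matter more, though remaking uneven filters and spreading your fields limits them. Counting 50 fibres gives about 14% error per prep, and also about 14% on the ratio of duplicate means. Adding a rough 15% preparation error raises that to about 21%. It would need to approach 35–50% per prep to seriously blur a twofold difference, which is unlikely with even filters. Losses common to both lobes largely cancel.

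The upper lobe should come out about twice the lower, usually between roughly 1.5 and 2.5 times, with an approximate 95% range of 1.3–3. Duplicates differing by 20–30% would be unremarkable.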